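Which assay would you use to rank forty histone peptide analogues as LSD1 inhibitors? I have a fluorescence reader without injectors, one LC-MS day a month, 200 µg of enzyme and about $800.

I'd use the peroxidase-coupled Amplex Red assay, which follows the hydrogen peroxide LSD1 produces, and save the LC-MS day for confirmation. The reaction is slow enough to start with a multichannel, and reagents bought separately, including substrate and plates, should fit your budget.

Your enzyme is roughly 2 nmol, enough for about 1,600 wells at 50 nM in 25 µL.

1. Use black 384-well plates with 50 mM HEPES, pH 7.5, 0.01% Tween 20, 25 µM Amplex Red and 1 U/mL horseradish peroxidase. Leave out DTT and TCEP, which interfere, and keep salt low and constant because it weakens peptide binding.
2. Titrate enzyme from 20 to 100 nM, then measure Km with an H3K4me2 21-mer. Work near Km, usually around 5 to 20 µM.
3. Preincubate enzyme and analogues for 15 minutes, add substrate with the detection mix, and read for 30 minutes at about 540 nm excitation and 590 nm emission. Use the initial slopes.
4. Screen all forty at 1, 10 and 100 µM in duplicate (240 wells), with vehicle, no-substrate and GSK-LSD1 or tranylcypromine controls.
5. Run ten-point duplicate curves on the best twelve (another 240 wells). IC50s approaching the enzyme concentration won't rank reliably, so repeat those with more substrate.
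6. Confirm the best five to ten by LC-MS, following the 14 and 28 Da losses. You can quench with formic acid and freeze samples until your slot.

Two counterscreens are worth the wells. Test each analogue with 1 µM peroxide and no LSD1, since cysteine, tyrosine or reactive groups can suppress the signal. Also test it with LSD1 but no substrate, because analogues retaining methylated lysine 4 may be turned over themselves.

If many interfere, rank them at one concentration by LC-MS instead. Antibody-based TR-FRET is better for very potent compounds because it needs far less enzyme, but would stretch your budget. For analogues with propargylamine or cyclopropylamine warheads, compare kinact/KI from the progress curves, as their IC50s depend on time.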